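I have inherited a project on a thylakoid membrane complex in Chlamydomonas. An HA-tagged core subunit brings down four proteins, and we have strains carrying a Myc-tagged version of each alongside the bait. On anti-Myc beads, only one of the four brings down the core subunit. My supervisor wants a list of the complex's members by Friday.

True subunits can co-precipitate in just one direction, so those three blanks exclude nobody. I'll let native PAGE lead, blotting both tags beside untagged cells, since anti-HA alone can produce a large, complex-like band. Reproducible co-migration with the bait, plus a specific pull-down either way, earns a place on the list. Detergent can strip one subunit from an otherwise intact complex, so if a band is missing, I'll titrate detergent down before retagging, excluding the protein or calling it merely associated. Results vary between labs, so I'll check this with a known subunit.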